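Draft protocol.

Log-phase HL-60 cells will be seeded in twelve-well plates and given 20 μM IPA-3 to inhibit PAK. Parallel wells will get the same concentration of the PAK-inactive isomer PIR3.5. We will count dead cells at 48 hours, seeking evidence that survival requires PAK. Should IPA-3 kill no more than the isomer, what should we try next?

Comments. A disappointing difference can come from a high baseline, because a sham may provoke the response under study. Saline injections do this in pain-labelling experiments, where the needle alone activates neurons.

Your sham is PIR3.5, which kills most HL-60 under these conditions and far outdoes IPA-3. You could abandon a valid hypothesis over a control that reveals nothing about how IPA-3 kills.

1. Validate the isomer in this line, comparing both compounds with vehicle at 5, 10 and 20 μM.
2. If it kills substantially, report that and do not subtract it.
3. Before raising the dose, fix cell density and measure IPA-3 uptake by its fluorescence at one hour.
4. Credit PAK only if an unrelated inhibitor or depletion lowers its activity comparably and reproduces the death.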